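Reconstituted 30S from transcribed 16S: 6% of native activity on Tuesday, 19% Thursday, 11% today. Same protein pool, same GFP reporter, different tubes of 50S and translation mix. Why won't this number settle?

Most likely it's the changing tubes, and I'd suspect the 50S first. Any contaminating native 30S adds signal that is trivial for your native control but large beside a weak reconstitution. Subtract a control containing 50S, mix and reporter without 30S from both values each day. Aliquots of one prep should carry equal contamination, so in that case look harder at thawing history and the mix.

Translation mix comes next, because reconstituted particles can be more sensitive to magnesium than native ones, and normalising won't cancel that. The reconstitution itself may also vary if you made it afresh each day, particularly through RNA folding and heating.

To separate these, test one reconstitution against two tubes of 50S and two of mix, in triplicate, with native and no-30S controls for each combination. If the background follows the 50S, repurify it on a sucrose gradient at 1 mM magnesium. If activity follows the mix, titrate magnesium in 2 mM steps. If everything agrees, compare three independent reconstitutions on one plate, checking the RNA on a denaturing gel and fixing the time at 42 °C.

Then pool and freeze single-use aliquots, match the carried-over buffer, and compare slopes at a 30S concentration where native output is still proportional. Check your raw native values too, since one weak denominator could explain Thursday.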